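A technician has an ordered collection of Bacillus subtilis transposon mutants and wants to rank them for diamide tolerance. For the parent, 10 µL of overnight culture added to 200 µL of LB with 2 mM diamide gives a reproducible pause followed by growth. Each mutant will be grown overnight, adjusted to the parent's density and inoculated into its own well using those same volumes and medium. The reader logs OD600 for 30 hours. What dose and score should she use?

Both the dose measurement and the screen use liquid wells at the same starting density, so 2 mM carries over. A much lower dose is needed when moving to scattered cells on agar, which probably cannot clear diamide as diffusion replenishes it. Here every population faces the same finite supply.

To obtain a score, suppose a well starts at density N₀, pauses for time L and then grows at rate r. It reaches threshold N at T = L + ln(N/N₀)/r. With N₀ and N fixed, a smaller T means a shorter pause, faster subsequent growth or both.

She should therefore run the collection at 2 mM and take T as the time to OD600 0.5. At least three parental wells on each plate supply a mean and standard deviation. Mutants with T more than one standard deviation below that mean make the shortlist, ranked by T divided by the parental mean. That cutoff is permissive and rankings can depend on concentration, so she should confirm the leaders as clean deletions at several doses.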